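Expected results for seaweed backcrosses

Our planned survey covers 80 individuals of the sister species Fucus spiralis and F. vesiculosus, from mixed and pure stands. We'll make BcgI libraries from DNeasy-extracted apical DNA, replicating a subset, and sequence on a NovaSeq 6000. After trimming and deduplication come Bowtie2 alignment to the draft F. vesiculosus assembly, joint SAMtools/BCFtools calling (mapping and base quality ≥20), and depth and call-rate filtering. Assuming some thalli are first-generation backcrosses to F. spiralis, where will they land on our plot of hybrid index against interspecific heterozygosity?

Let's start with what we measure: allele counts in short BcgI tags from diploid thalli. At a diagnostic locus, a backcross receives a spiralis allele from one parent and has even odds of either allele from its F1 parent.

What could hide that heterozygosity? Independent BcgI fragments share their ends, so deduplication must use the degenerate adapter tags commonly built into these libraries. Collapsing on insert sequence alone would destroy depth, but we would see that failure in every sample. Restriction-site differences or poorer mapping of spiralis reads could also drop alleles. Between such close sisters, most tags should differ by few bases, so after filtering we expect a modest shift. We would need to lose roughly half the heterozygous calls to mimic a second backcross.

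What if there were no backcrosses? Shared polymorphism could make pure thalli look slightly admixed, so we choose near-fixed differences using the pure stands. Parents should then sit near the bottom corners and any F1s near the apex, leaving the middle of each sloping edge empty. A few misclassified markers would not move anyone halfway up.

So, scoring F. spiralis as 0 and F. vesiculosus as 1, we expect first-generation backcrosses near a hybrid index of 0.25 and interspecific heterozygosity of 0.5, midway along the edge joining F. spiralis to the F1s. Segregation will spread them along that edge, with heterozygosity about twice the hybrid index.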